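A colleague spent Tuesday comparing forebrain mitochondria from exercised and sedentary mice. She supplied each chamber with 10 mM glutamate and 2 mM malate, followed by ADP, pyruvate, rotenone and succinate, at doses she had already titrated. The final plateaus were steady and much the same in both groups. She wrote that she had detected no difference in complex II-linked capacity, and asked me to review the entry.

The plateau after rotenone is usually read as complex II-linked capacity, which can mislead because earlier substrates still affect it. When brain mitochondria start on α-ketoglutarate and malate, succinate respiration can be suppressed enough to hide a group difference, probably because oxaloacetate inhibits complex II. Her runs, however, started on glutamate and malate, with no α-ketoglutarate added. Glutamate removes oxaloacetate through transamination, so she already had the right conditions. I agreed with her reading and told her to report the group rates and their uncertainty as usual.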